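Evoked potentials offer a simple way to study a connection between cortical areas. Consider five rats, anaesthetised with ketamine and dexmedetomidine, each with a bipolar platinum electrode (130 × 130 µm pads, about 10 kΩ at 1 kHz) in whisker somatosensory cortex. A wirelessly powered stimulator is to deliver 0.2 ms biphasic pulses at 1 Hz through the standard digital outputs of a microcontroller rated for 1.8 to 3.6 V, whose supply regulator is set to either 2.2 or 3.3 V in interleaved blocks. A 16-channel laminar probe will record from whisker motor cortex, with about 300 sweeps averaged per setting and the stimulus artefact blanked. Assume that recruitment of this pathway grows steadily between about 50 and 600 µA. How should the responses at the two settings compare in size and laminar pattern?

Let's follow the pulse from the pin. Across about 10 kΩ, we get roughly 220 µA at 2.2 V and 330 µA at 3.3 V. Could the pin sag? Its output resistance is typically tens of ohms, so we lose around 1%. It would take kilohms to matter, and these currents are well below the milliamps such pins supply.

Next, some voltage goes into charging the platinum interface, so current droops during each 0.2 ms pulse and our figures are only approximate. But both settings see the same electrode, so delivered charge still rises by roughly half. We would need about a fourfold shortfall to reach the bottom of the recruitment range, or nearly double the current to reach the top, and neither is likely. Impedance differences between rats affect both settings, while interleaving balances drift.

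The extra current then recruits more neurons in the same pathway, whose axons end in the same motor cortical layers. Their synaptic responses arrive milliseconds later, beyond a brief blanking window.

So we expect a larger response at 3.3 V, though not necessarily by exactly 50%, with essentially the same laminar pattern. Sinks and sources should sit at the same depths, with similar latencies.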